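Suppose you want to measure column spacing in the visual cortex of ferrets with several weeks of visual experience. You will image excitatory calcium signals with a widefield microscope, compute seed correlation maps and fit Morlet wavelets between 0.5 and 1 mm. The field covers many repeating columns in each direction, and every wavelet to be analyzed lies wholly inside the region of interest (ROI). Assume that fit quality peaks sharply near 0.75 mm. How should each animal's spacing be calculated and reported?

The standard wavelet estimate is appropriate here.

It can mislead when maps lack clear modules. In grating-evoked interneuron maps from young, anesthetized ferrets with hand-drawn ROIs, the fitted spacing resembles the roughly 0.9 mm obtained by filling the ROI with a constant. The wavelet is probably fitting the ROI itself, though it may instead favor the longest wavelengths allowed. Such data must show repeating patches and depart from that uniform map before their spacing is interpreted.

Neither influence can explain the present result. The field contains many columns and no wavelet crosses the boundary, so the outline never enters the fit. A preference for long wavelengths would push the optimum toward 1 mm, whereas this fit peaks sharply at 0.75 mm and worsens beyond it. Proceed as follows.

1. Filter the response images broadly, for example passing 0.05–3.2 mm. A narrow filter can create periodicity of its own.
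2. For each point on a grid of seeds, correlate its responses across trials with those of every other pixel.
3. Display example maps and plot correlation against distance. Repeating patches and a clearly nonlinear curve document the modular layout.
4. Build Morlet wavelets with k = 7, 24 orientations and wavelengths from 0.5 to 1 mm in 0.005 mm steps.
5. Fit them to each seed's map at the planned interior positions, and record the best wavelength.
6. Average those wavelengths within each ferret. Seeds share the same cortex, so the animal is the unit of replication.
7. Calculate the group mean and its confidence interval from the animal averages.

In the methods, state that all wavelets lay inside the ROI, and show the curve of fit quality against wavelength, since these justify the interpretation. Report the fitted wavelength as the column spacing.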